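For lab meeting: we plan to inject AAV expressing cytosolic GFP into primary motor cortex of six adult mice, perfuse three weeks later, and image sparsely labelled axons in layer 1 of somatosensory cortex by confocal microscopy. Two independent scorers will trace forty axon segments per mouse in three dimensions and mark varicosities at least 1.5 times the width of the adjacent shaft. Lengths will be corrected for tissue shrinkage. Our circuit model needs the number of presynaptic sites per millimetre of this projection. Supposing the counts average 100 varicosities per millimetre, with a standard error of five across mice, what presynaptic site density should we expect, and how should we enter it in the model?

A density of 100 per millimetre means one swelling every ten micrometres, which is plausible for a cortical axon. Sparse labelling limits confusion between crossing fibres, three-dimensional tracing avoids foreshortening, and shrinkage is corrected, so I trust the length. Two scorers and an error calculated across six mice make me reasonably comfortable with repeatability.

What reaches the image, however, is GFP filling cytoplasm, so it reports local volume, whereas the model needs release sites. A mitochondrion, cargo in transit or beading during perfusion can widen an axon without a synapse, adding false counts. Conversely, an active zone on a barely thickened shaft goes uncounted. Published results are mixed on how common these two errors are. The microscope compounds this, because many shafts are thinner than the confocal resolution of roughly a quarter of a micrometre. Blur widens them proportionally more than their boutons, pushing some real swellings below the 1.5 threshold. Then, at scoring, a bouton with two active zones becomes a single mark, and boutons on short stalks may be missed.

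Could I dismiss these as small? Most clear cortical varicosities do bear synapses, so the count should give the right scale. But I have no basis for assuming that the gains and losses cancel. Both scorers see the same images and every mouse is measured by the same rule, so these biases are absent from the standard error. The 95% interval of about 87 to 113 applies only to varicosities. I suspect missed and multiple sites outweigh empty swellings in well-fixed tissue, but that is a judgement these data cannot test.

I would therefore expect on the order of 100 presynaptic sites per millimetre, possibly somewhat more, and the main risk is false precision from entering 100 ± 5. I would enter the measured varicosity density multiplied by an explicit sites-per-varicosity factor, provisionally one, and vary that factor from about 0.7 to 1.5, a range that is my guess. Only if the model's conclusions change across that range would I calibrate the factor by electron microscopy of labelled segments, including their shafts.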